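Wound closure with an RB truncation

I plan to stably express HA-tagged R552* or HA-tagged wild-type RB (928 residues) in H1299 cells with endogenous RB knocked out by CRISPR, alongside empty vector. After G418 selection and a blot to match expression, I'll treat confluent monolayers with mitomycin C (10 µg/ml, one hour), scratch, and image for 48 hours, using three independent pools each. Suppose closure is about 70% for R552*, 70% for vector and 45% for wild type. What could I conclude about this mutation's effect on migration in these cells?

Your construct first has to become protein. An intronless cDNA should escape the nonsense-mediated decay that an endogenous R552* transcript would probably undergo, and your blot will establish that the roughly 60 to 65 kDa fragment accumulates. It ends within pocket domain A, losing domain B and the C terminus, including the main nuclear localisation signal. It may therefore be partly cytoplasmic, but that would be a consequence of the mutation itself.

Could the HA tag be what inactivates it? Nine residues would have to abolish an activity that survived the loss of about 40% of the protein, while leaving identically tagged wild type functional. The missing pocket is a much likelier explanation.

Next, the cells have to become a closure measurement, and a gap can fill through division or stay open through cell loss. RB could slow division, but starting at confluence and treating with mitomycin C should largely remove that difference, and crosslinks impede replication even in p53-null H1299 cells. To explain 25 percentage points, there would have to be substantial escape from arrest in the vector and mutant pools, or substantial selective death with wild type. Either should be visible in your images as frequent mitoses or a thinning, detaching monolayer. Without those signs, and with the curves already separating in the first day, movement is the reasonable reading.

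You could conclude that wild-type RB restrains migration in this assay and that R552* has lost that ability, despite being expressed at a comparable level. The mutant closes faster than wild type because it behaves like the RB-null vector control, so there is no evidence that it gains a migration-promoting activity. With closure at 70%, there was room to see one. The experiment does not distinguish lost binding from mislocalisation, or test for a dominant-negative effect, since the mutant cells contain no wild-type RB.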